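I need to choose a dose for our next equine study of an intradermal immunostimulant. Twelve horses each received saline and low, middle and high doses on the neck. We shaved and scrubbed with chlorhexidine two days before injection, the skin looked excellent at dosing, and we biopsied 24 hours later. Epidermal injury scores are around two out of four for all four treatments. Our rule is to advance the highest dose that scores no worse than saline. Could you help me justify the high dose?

Horse skin can carry microscopic ulcers and inflammation three days after shaving and scrubbing, even when it looks excellent. Your saline score suggests such a background. A harmful dose could pass your rule because its effect is lost among existing lesions, so these scores cannot yet justify the high dose.

First, have the slides reread blind, with the epidermis and each dermal layer scored separately. Look at the saline sections for focal ulcers with mixed, mainly lymphocytic perivascular dermatitis. If those are present, record epidermal tolerance as unresolved at every dose.

Then pilot a gentler preparation, such as clipping before injection and shaving only just before biopsy. This approach has not been validated, so confirm microscopically that it gives intact controls. Simply adding a rest day is unreliable, because the healing time is unknown.

Repeat the dose comparison with identical preparation and local anaesthesia, adding prepared but uninjected sites, untouched skin and horses given only vehicle. Count ulceration above the preparation background against a dose, and apply your selection rule once the control epidermis is sound.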